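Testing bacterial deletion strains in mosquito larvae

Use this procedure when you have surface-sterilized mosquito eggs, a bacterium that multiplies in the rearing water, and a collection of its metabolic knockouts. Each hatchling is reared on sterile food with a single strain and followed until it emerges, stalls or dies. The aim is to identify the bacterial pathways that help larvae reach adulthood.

1. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic controls. Adopt the lowest dose that reliably yields adults, normally 10³. A start at 10⁸ can completely conceal a substantial defect, probably because larvae feed on the broth-grown inoculum.
2. Wash cultures to remove medium, then dilute serially in sterile water. Volume added equals target density × final volume ÷ stock density. Plate to verify delivery.
3. Test every knockout at the low dose with identical rations. Retesting only hits from a heavy inoculation misses the concealed mutants.
4. Count CFU in water over time and in washed larvae, including fourth instars. Poor development with normal counts suggests a metabolic contribution. Low counts are ambiguous and call for intermediate doses.
5. Record adulthood, stalling, pupal deaths and timing. Analyze adulthood with a binomial mixed model, because larvae sharing an experiment or flask are not independent.
6. Repeat hits at 10⁸ to look for rescue, and complement them to confirm the responsible gene.

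The supporting evidence is narrow and establishes no optimal dose, so keep the pilot.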